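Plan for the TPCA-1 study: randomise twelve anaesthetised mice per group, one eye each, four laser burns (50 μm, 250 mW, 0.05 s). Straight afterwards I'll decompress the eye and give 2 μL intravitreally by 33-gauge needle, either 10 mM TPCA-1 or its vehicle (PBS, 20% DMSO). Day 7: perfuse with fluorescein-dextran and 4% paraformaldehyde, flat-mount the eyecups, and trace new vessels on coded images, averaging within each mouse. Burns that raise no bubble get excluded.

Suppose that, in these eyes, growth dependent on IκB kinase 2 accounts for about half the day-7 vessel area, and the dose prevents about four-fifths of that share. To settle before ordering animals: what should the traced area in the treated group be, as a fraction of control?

Removing four-fifths of a component that makes up half the vessel area removes 40% of the total. The traced area will follow that figure provided the groups differ only in drug action and the tracing scales with vessel area.

The injection is the first thing to check, since decompression, needle injury and DMSO can all affect a healing lesion. Two microlitres of 20% DMSO entering roughly 5 μL of vitreous gives a transient concentration of several percent, which is not necessarily inert. However, both groups receive the same solvent and handling, and the assumed kinase-dependent share applies to these injected eyes. Burns are also made and judged for bubbles before dosing, so treatment cannot influence which qualify.

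Solubility would not cancel in the same way. TPCA-1 at 10 mM is about 2.8 mg/mL and may precipitate in a mostly aqueous vehicle, so the preparation deserves inspection. That bears on whether four-fifths inhibition is achieved, but the supposition already describes the effect of the delivered dose. Discounting it again for precipitation, reflux or clearance would count those losses twice.

Finally, the drug might reduce leakiness as well as growth, making control lesions look disproportionately large. High-molecular-weight fluorescein-dextran stays largely within vessels during a brief terminal perfusion with fixative, and tracing vessels avoids most diffuse signal. Even a 10% inflation confined to controls would only move the ratio from 0.60 to about 0.55.

On the stated assumptions, the treated area should be 1 − (0.5 × 0.8), or about 0.60 of vehicle control. The animal order can be planned around that 40% reduction, with the mouse as the unit of analysis.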